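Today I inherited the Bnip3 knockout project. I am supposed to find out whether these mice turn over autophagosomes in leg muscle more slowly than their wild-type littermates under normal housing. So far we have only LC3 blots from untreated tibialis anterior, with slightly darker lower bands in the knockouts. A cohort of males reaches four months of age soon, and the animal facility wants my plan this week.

Darker bands could mean more formation or less clearance, so I need to block turnover. Colchicine at 0.4 mg/kg/day for two days usually raises LC3-II without fasting. Since some laboratories see no increase, I will first try it against vehicle in our fed wild types. If LC3-II clearly climbs, I can compare colchicine-minus-vehicle differences between fed genotypes. If it fails, or we become interested in induced flux, I will add approved, closely monitored groups fasted during treatment, which measure induced flux only. I won't escalate the dose, as 0.6 mg/kg can be fatal.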